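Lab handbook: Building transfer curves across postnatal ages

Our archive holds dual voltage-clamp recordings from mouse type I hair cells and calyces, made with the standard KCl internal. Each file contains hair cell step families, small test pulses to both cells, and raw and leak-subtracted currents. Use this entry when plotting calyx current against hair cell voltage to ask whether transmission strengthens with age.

Graded calyx currents arise either from transmission or from K+ expelled by a presynaptic pipette whose seal has failed. Pooling everything could turn fragile seals into an age effect.

1. Confirm membrane capacity transients and voltage-gated currents in each block's raw hair cell trace, because leak subtraction conceals failure.
2. Compare the calyx's on and off jumps, because symmetry suggests pipette delivery.
3. Fit its own +10 mV relaxation, because a time constant within roughly 10% of the evoked one also suggests artifact.
4. Build curves only from verified blocks, because the others cannot establish transmission.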